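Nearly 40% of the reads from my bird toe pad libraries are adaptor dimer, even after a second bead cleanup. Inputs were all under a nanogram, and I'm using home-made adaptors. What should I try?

Try using less adaptor first. Below a nanogram, a standard amount is a huge excess, and beads struggle to separate dimers from inserts as short as those in toe pads. Using a spare extract, compare your current concentration with 5-, 10- and 25-fold dilutions, plus a blank, and pick the lowest that preserves the library peak. Dilute fresh in 10 mM Tris with 10 to 50 mM NaCl, and mix the adaptor with the DNA before adding ligase.

If dimers persist, suspect the adaptor stock, since poor annealing or damaged ends can encourage them. Reanneal equimolar, HPLC-purified oligos in salt-containing buffer, cooling slowly from 95°C, and freeze single-use aliquots. For T-overhang designs, protect the overhang with a phosphorothioate bond. Running a trusted batch alongside yours will show whether the stock is at fault.

For existing libraries, pool them and cut from a 3% agarose or native polyacrylamide gel just above the dimer band, usually 120 to 140 bp. Another bead cleanup would cost you more short inserts. If they're overamplified, do one reconditioning cycle with fresh reagents first, because dimers can hide in heteroduplexes. Choosing cycle numbers by qPCR prevents that next time.

If you only need modest coverage, sequencing about 1.7 times deeper may be cheaper and avoids gel losses.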